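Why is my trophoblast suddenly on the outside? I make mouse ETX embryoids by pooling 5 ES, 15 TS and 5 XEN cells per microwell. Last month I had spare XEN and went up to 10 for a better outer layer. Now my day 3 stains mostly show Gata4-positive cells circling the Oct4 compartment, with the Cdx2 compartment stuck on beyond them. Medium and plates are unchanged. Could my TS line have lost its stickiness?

Best answer: Suspect the extra XEN first. It normally sticks to ES better than TS does. Five cells can't cover the ES cluster during sorting, so TS gets a foothold, whereas ten can wall it off. Perfectly healthy TS would give your picture.

Run 5, 7 and 10 XEN side by side, with the same ES and TS suspensions. Look for direct Oct4–Cdx2 compartment contact on day 1 and a Gata4 layer around both on day 3. Experience varies among labs, so check that lowering XEN restores contact before ruling out your TS stock.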